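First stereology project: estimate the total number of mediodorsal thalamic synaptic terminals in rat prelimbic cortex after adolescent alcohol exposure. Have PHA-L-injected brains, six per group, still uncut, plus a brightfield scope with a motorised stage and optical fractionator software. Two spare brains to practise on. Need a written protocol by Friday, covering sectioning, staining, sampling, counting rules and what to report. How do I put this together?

Write it as an optical fractionator protocol, with settings provisional until piloted on your spares. PHA-L labels only some thalamic neurons, some swellings lack synapses, and some synapses lie between swellings, so define the outcome as total labelled varicosities.

1. Sectioning: Code the brains, cryoprotect in 30% sucrose and cut frozen coronal sections at 50 µm. Keep everything, including thalamus.
2. Staining: Use free-floating anti-PHA-L with 0.3% Triton for 48 hours at 4°C, biotinylated secondary, ABC and nickel DAB. Mix groups within batches, and Nissl stain an adjacent series for boundaries.
3. Sampling: Take every fourth section from a random start, aiming for about ten. Try a 5 × 5 µm frame and 150 µm grid, adjusting to count 200 to 300 varicosities per animal.
4. Counting: Use 100× oil, a 10 µm disector and 2 µm guards, measuring thickness at each site. Count swellings at least twice the axon's width that come into focus within the disector without touching exclusion lines.
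5. Reporting: Divide counts by the product of the section, area and thickness sampling fractions. Give individual estimates, sampling parameters, coefficients of error (aim below 0.1), and injection maps. How closely varicosities match synapses is uncertain and may vary with pathway and method, so don't borrow a correction factor. For synapse numbers, check both non-synaptic swellings and missed synapses by serial electron microscopy, or give a range under stated assumptions about both.

In the pilot, check that staining penetrates the full depth. Also count labelled thalamic neurons, since injection size could otherwise masquerade as an alcohol effect.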